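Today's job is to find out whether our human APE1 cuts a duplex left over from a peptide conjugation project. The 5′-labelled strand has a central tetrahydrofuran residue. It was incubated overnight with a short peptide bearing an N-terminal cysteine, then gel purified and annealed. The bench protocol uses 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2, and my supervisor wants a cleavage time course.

Tetrahydrofuran has no hydroxyl at C1′, so it cannot open to the aldehyde that an N-terminal cysteine needs to form a thiazolidine. Despite its night with the peptide, this strand still contains a plain abasic analogue.

Had it been a natural AP site, I could have had a peptide adduct, which APE1 barely touches in 10 mM magnesium. That would have called for pH 6.8, 0.1 mM MgCl2, longer incubations and a 3′ label to locate the peptide. Here there is no attached peptide to locate, and tetrahydrofuran is cut readily in standard buffer.

I will follow the bench protocol. Reactions will contain 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, with 0.1 nM APE1 at 30°C. I will take several samples over ten minutes, alongside enzyme-free and lesion-free controls, and separate them by 20% urea-PAGE. The existing 5′ label is enough. I will plot product as a fraction of lane signal and report that as the time course.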